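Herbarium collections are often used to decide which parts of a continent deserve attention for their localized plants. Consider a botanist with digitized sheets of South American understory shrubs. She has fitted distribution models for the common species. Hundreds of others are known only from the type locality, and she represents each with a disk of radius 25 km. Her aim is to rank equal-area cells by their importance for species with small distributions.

The conventional score sums 1/A, the inverse of range area, over the species present. However, a disk of about 2,000 km² usually reflects how little is known about a shrub. It receives some fifty times the weight of a 100,000-km² range, so places that botanists have visited rival true centers of endemism. A minimum area near the disk size leaves much of this distortion intact.

The remedy is to damp weights on the scale of plausible true ranges. Retain all species and sum **1/(A + c)**, beginning with c = 60,000 km². The fiftyfold advantage shrinks to less than threefold.

Outline the top tenth of land using constants of 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Select the first at which scattered disks mostly disappear and well-established small centers survive. State which centers are sensitive to this decision, and compare them with smoothed collection density, since some bias will remain.

The suggested constant rests on visual judgment alone. Plants truly confined to tiny areas may require less, because ranges far below c are weighted almost equally.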